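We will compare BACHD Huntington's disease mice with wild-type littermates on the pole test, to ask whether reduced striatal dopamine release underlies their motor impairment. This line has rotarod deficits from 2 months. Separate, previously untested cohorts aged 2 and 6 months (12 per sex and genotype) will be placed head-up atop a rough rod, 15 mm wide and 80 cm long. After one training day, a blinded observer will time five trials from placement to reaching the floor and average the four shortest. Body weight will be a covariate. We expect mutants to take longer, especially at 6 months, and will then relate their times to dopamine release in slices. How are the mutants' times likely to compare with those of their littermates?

The rotarod deficit makes it reasonable to expect impaired mutants at both ages. Separate cohorts avoid carryover from earlier testing, and littermates and blinding cover background and observer bias. So what I'm wondering is whether impairment will actually add seconds here.

The clock runs from placement to the floor. A capable mouse holds on, turns around and climbs down, braking all the way. A mouse that's slow to initiate movement takes longer, which is your dopamine prediction. But one with poor grip or coordination may slide, come down without turning, or fall, and all of those can get it there sooner. The rotarod already tells us these mice have trouble staying on a rod.

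Does the rough surface rescue us? It helps, but 15 mm is wide for a mouse's paws, and 80 cm is a long way to keep braking. BACHD mice also tend to be heavier, especially by 6 months, so they have more load to hold just when you expect their coordination to be worst.

You do have weight as a covariate, but it's entangled with genotype, and no adjustment can tell a slide from a skilled descent. One training day teaches the task without removing a physical limitation. And averaging the four shortest trials preferentially keeps slides while potentially dropping the most controlled attempt. So this risk survives, and it carries into the slice comparison, where low dopamine release could end up associated with apparently better performance.

Slow turning could offset quick descent, so I can't be sure of the net direction. Still, I'd expect mutant times to be similar to or shorter than their littermates', with shortening most likely at 6 months, even though the mice are impaired. That said, findings on this kind of speed-up vary from lab to lab.

I'd change the scoring before you start. Film all five trials and score slides, falls and failures to turn as failures in their own right. Then time turning and controlled descent separately, and relate those measures and the failure rate to dopamine release in place of total time to the floor.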